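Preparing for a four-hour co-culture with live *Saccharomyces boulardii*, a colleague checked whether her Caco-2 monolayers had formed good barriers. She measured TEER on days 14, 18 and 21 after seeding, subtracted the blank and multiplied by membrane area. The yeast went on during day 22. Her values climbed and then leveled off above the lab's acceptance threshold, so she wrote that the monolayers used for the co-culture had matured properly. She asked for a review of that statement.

Her statement stands. A climb in TEER becomes misleading when live yeast are on the monolayer, because they raise it nonspecifically for roughly six hours and can disguise loosening junctions. Tracer flux is needed in that period. All her readings, however, were finished by day 21, a day before any yeast arrived. They reflect the epithelium, and qualifying monolayers is a proper use of TEER. She should report the blank-corrected values in Ω·cm² with the acceptance threshold and keep every insert that passed.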